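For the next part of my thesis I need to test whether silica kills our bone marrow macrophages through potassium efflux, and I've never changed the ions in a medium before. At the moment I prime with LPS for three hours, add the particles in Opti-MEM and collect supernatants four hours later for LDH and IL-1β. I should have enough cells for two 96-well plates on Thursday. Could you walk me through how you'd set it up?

I'd keep your timings and add the silica in buffers where potassium replaces sodium, so osmolality stays constant.

Make one with 140 mM NaCl and 5 mM KCl, and another with 145 mM KCl and no NaCl. Both need 1.8 mM CaCl2, 1 mM MgCl2, 10 mM glucose and 10 mM HEPES, pH 7.4. Filter, then mix to give 5, 20, 45, 90 and 130 mM potassium. For a low-sodium control, replace 125 mM NaCl in the first with choline chloride.

Seed 50,000 cells per well on Wednesday. On Thursday, prime normally, rinse into the buffers and add silica 15 minutes later, suspended in matching buffer. Test all six buffers plus Opti-MEM in triplicate with no stimulus, your usual silica dose, 10 µM nigericin for the final hour, or detergent. That takes 84 wells.

Use the second plate for a silica titration in normal potassium, high potassium and normal potassium with 1 µM MCC950, which tests NLRP3 dependence. Include silica plus detergent, since particles can adsorb LDH, and spin all supernatants.

High potassium should block nigericin responses and silica-induced IL-1β. If silica-induced LDH also falls, and choline doesn't protect, that supports killing through efflux. Don't be surprised if LDH stays high, because silica also kills through lysosomal damage independently of NLRP3.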